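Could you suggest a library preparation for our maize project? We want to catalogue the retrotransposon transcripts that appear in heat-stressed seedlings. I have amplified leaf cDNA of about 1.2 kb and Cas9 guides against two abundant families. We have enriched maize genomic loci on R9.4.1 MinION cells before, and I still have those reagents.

Add one step at the very start: cap the cDNA's 3′ hydroxyls using terminal transferase and ddGTP, then inactivate and bead-clean. Dephosphorylation alone leaves these plentiful ends open, and they seem to carry incompletely ligated adapters that tie up most available pores.

Follow with your phosphatase and Cas9 steps. Cas9 clings to one cut end, so remove it with a thermolabile protease, which can roughly quadruple output. Inactivate that before dA-tailing and ligating.

Support comes from human repeats, so watch your first half hour in maize. Lingering adapter signal suggests incomplete capping.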